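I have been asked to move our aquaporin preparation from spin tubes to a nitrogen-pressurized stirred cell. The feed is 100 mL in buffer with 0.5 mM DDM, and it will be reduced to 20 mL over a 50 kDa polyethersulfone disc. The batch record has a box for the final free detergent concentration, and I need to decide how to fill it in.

I could write 2.5 mM, since 70 kDa micelles look too big to escape. But retention depends on the device and starting concentration. Dilute DDM can slip through 50 kDa polyethersulfone spin units while building up in cellulose ones. Neither result is established for my cell, so I'll run buffer alone identically and assay feed, retentate and filtrate, checking that the amounts balance. For fivefold concentration, my retention factor is (final − initial) / (4 × initial), and free DDM is 0.5 × (1 + 4 × factor) mM. Protein may increase retention, so I'll assay the real batch too.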